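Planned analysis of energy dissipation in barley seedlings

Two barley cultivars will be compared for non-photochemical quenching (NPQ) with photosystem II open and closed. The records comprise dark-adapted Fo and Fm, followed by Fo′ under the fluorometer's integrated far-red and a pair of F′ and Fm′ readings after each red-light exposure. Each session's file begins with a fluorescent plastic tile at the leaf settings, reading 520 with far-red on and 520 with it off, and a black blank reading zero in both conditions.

Fo′ will enter the standard calculation without a far-red adjustment. Such an adjustment is needed when an instrument's far-red source intensifies its measuring light, making Fo′ too high and open-centre NPQ too low. That would have raised the tile's signal. The tile reads identically in both conditions and the blank shows no offset, so the effect is absent at our settings.

As usual, a constant photosystem I contribution will be deducted from all leaf readings. We will set it at 30% of Fo and repeat the analysis at 25% and 35% to see whether the cultivar comparison depends on that choice.

For every exposure, open-centre NPQ will be obtained from (Fo/Fo′ − 1) × Fm/Fo, using the measured Fo′, and closed-centre NPQ from Fm/Fm′ − 1. To check for relaxation during reopening, we will compare their ratio with the slope of Fm/F′ − 1 on closed-centre NPQ within each leaf, restricted to points with reopened centres. Results will then be summarised by cultivar, with seedlings as the replicates.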